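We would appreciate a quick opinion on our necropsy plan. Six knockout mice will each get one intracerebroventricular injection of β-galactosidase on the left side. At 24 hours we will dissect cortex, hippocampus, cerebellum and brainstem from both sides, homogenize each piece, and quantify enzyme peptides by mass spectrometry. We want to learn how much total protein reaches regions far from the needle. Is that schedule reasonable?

Yes, keep the 24-hour necropsy. A wait of 48 hours or more is needed when the aim is to show activity inside neurons after one dose, because earlier staining is mostly around vessels. You are measuring total enzyme in homogenates, and that regional spread occurs within a day, whether or not neurons have accumulated it yet. Include untreated knockout tissue as a blank, use clean tools for each piece, and normalize to tissue weight or total protein. Then report the values as regional distribution at 24 hours.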